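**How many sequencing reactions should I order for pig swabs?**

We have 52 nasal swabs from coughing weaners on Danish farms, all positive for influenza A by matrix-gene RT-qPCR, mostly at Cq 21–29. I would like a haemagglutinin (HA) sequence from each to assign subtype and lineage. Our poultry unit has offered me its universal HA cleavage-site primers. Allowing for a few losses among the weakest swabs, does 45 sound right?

**Best answer:** With those primers, you could lose most of your swabs, including strong ones. Universal pairs validated mainly on bird viruses can fit swine lineages poorly. Skip the search for a more degenerate pair. Align recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences separately, and design one closely matched pair for each, spanning 180–230 bases across the cleavage site. Pool them in one-step RT-PCR at 0.2 µM per primer and sequence the product. Expect roughly three quarters overall, but evidence is limited, so pilot every lineage before ordering.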